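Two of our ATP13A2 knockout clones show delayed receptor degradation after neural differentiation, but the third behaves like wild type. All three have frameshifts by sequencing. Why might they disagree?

My first suspicion is that the third clone still makes some functional ATP13A2. Frameshifts can be bypassed by skipping the edited exon or starting translation downstream, and a very late one may leave a working protein. The clone could also contain unedited cells that expanded with passage. Compare where the indels fall, then deep sequence the target from the cultures you actually assayed and run RT-PCR across the flanking exons. Follow with targeted mass spectrometry or a western using a knockout validated antibody. Avoid boiling the samples, as large membrane proteins tend to aggregate. Reclone a mixed line, and replace a leaky one by deleting an essential region.

Next comes differentiation. Receptor abundance and turnover vary with maturity, density and glial content, so a different cell mixture could hide the defect. Run all three clones beside the parent through three independent differentiations, staining for MAP2, SOX2 and GFAP. If the outlier changes between batches, or the difference disappears when you image only neurons, the cultures are the likely explanation.

The third clone could also be a true null that has compensated. ATP13A2 exports polyamines from lysosomes, so lysosomal retention of a fluorescent polyamine in all three would support a shared loss of function with different downstream consequences. Earlier passages or acute CRISPRi knockdown in parental neurons help here, because there is less time to adapt.

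Finally, the normal clone may be the one telling the truth. The other two could share an off-target edit or a chromosomal change, particularly if they have identical indels and are really sister clones. Check them with a SNP array.

I'd do the sequencing and RT-PCR first, since they take only days, then restore ATP13A2 at modest levels in the two slow clones. Rescue by wild type but not a catalytically dead version would tie the delay to ATP13A2. If it remains unclear, make new clones with an independent guide, and report all three originals either way.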